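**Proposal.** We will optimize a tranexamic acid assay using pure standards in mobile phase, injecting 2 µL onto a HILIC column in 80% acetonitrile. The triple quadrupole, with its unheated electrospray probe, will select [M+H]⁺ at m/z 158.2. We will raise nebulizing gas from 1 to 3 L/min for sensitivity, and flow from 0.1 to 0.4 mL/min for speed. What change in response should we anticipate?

**Review.** Most readers would ask about suppression by plasma components, but these standards contain none. My concern is that you intensify a process while watching only one of its possible products. Conditions chosen to make one species often make its relatives too, and these draw on the same material. When PCR copies two splice variants together, for example, long and short strands pair into looped hybrids, giving gel bands that the original sample never contained.

The chemistry differs, but your source also assembles something new, by joining the protonated drug to acetonitrile. That ion lies 41 units above your window. The response would read low, and you might decide that the instrument cannot do trace work.

The direction is a known particular of this drug on an unheated probe: both proposed changes favor [M+ACN+H]⁺, probably in part through incomplete desolvation. Expect 158.2 to dwindle or disappear, even as the extra gas raises total signal. Maximum drying may not reverse this.

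Since source designs differ, please record both ions in on-column full scans at each setting. If the adduct prevails under strong drying, quantify with 199.3 → 95.1 and confirm with 199.3 → 123.2, using a labeled standard's adduct for area ratios. Start at 0.1 mL/min and 1.5 L/min. In plasma, this could give a roughly sixfold lower quantification limit, which you should verify with low spiked samples.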